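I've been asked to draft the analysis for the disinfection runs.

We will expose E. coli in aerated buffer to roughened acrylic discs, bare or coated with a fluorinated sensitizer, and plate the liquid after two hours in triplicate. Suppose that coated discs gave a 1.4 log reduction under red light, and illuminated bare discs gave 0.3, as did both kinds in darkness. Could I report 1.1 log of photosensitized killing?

I would be subtracting a control that visibly does something, which can conceal an effect. A supposedly neutral nature video does that in psychology experiments, by producing some of the detachment being studied. Fluorinated coatings can nearly eliminate the cell loss on rough acrylic, probably by reducing adhesion, and subtracting the bare loss then understates killing.

But that requires a background that the coated discs lack. In this case they would lose the same 0.3 log without light, and the matching bare runs would show no lamp damage. The background is shared, so ordinary subtraction holds. I would take 0.3 from 1.4 and report 1.1 log, with its uncertainty from the triplicates.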